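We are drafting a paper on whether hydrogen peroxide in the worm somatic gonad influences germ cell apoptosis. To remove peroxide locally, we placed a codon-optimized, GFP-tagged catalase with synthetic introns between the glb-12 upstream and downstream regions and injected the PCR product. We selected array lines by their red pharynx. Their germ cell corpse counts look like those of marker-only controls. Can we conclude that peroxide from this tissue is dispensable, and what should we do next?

Unchanged counts can arise either because peroxide does not matter or because the tissue never made the catalase. Your design points to the second explanation. Somatic gonad expression from glb-12 flanks depends on the gene's native introns, which you removed, and synthetic introns cannot fill that role. Hold the conclusion for now.

First, look for GFP in the gonads of your present lines. Then use genomic DNA to amplify glb-12 intron 1, a segment containing introns 2 and 3, and intron 4. Purify these short products and inject them at 2–6 ng/µL apiece with your unchanged catalase cassette at 25 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Give any catalytically inactive control the same fragments.

The size of the improvement is not known, so verify it by imaging ten or more animals from several lines alongside your old lines and a full genomic reporter. Repeat the corpse counts in animals with clear somatic gonad GFP. A negative result bears on your hypothesis only once the enzyme is present there and you have evidence that it lowers peroxide.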